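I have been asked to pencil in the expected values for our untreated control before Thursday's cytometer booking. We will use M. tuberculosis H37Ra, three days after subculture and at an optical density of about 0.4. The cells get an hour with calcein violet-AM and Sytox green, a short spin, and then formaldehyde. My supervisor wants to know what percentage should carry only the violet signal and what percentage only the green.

My instinct is to guess 60–70% live, allowing for a waxy envelope and leakage during fixation. But calcein loads well and both dyes withstand formaldehyde, so neither deduction belongs here. For these growing cells I'll write **90–95% calcein-only and 0–5% Sytox-only**.

I must put the Sytox boundary around the whole stained live cluster, because an unstained cutoff can count background as damage. My lower guess would suit an ageing culture turning double-positive. The expectation comes from H37Rv, so I'll verify it for H37Ra with Thursday's untreated and heat-killed tubes.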